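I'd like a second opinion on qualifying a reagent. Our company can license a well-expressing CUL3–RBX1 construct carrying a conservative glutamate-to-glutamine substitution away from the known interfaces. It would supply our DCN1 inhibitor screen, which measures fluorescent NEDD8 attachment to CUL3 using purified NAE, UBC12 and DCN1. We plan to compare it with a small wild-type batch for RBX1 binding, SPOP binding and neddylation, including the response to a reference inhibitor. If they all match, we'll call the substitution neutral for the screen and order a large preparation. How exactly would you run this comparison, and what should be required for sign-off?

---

Could the substitution matter despite its position? It removes a charge, so it might. But you will test the very reaction the screen uses, and you only claim neutrality for that screen.

Could another component hide a difference? A tag on the N terminus of UBC12 would block the acetylated end that DCN1 grips. The dye on NEDD8 could slow transfer. RBX1 also supports neddylation without DCN1, so a long incubation could make everything look alike. Would those escape your comparison? I doubt it. Both batches see the same dye, and a clear reference inhibitor response shows that the signal depends on DCN1. Measuring initial rates deals with the plateau.

So how would I run it? I'd purify both complexes the same way, with matching tags and boundaries, and match their concentrations. I'd compare RBX1 content after size exclusion and titrate SPOP binding. Then I'd run neddylation time courses with N-terminally acetylated UBC12 at screening concentrations, staying below about 20 percent conversion. I'd include a DCN1 titration from zero and a ten-point inhibitor curve with matched DMSO. I'd do this side by side on three days.

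What counts as matching? I'd fix the limits beforehand. My choices would be equivalent RBX1 content, rates within 25 percent, and SPOP affinity, half-maximal DCN1 concentration and inhibitor IC50 each within twofold. Both should show clear DCN1 stimulation and similar maximal inhibition. The variant should give a Z prime of at least 0.5 in the screening format.

If those are met, I'd be confident that the substitution is neutral for this use. Sign off and order the large preparation.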